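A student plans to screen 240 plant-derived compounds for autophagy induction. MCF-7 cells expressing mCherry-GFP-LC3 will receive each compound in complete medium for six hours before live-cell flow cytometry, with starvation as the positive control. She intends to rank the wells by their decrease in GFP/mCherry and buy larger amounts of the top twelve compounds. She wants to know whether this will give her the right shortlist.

**1. How do the signals arise, and what does that mean for her ranking?**

Each reporter molecule carries both fluorophores, and autophagy delivers it to acidic autolysosomes. After six hours of starvation, MCF-7 cells lose almost as much mCherry as GFP, and both losses depend largely on lysosomal acidification. The sequence is probably quenching of GFP followed by degradation of mCherry. Dividing one colour by the other cancels their shared proportional change, even when done cell by cell. Since several inducers also move both channels together, active compounds could land near the bottom of her list. A compound that lowers only GFP, as some drugs do at high doses, would keep its response and could outrank them.

**2. What should she run before opening the library?**

The behaviour of mCherry varies from one laboratory to another, so she should test her own stock. She needs fed and starved cells, with and without 0.1 μM bafilomycin A1, and should inspect each channel and the ratio at six hours. A red loss that flattens the ratio and is prevented by bafilomycin calls for separate scores. Steady red fluorescence lets her keep the ratio, while watching both channels for every compound.

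**3. If separate scores are needed, how should she choose her twelve?**

She should dose a parallel plate of cells expressing mCherry-GFP without LC3, which offers a practical adjustment for nonspecific fluorescence changes. In each channel, she divides the compound well's mean intensity by the fed vehicle mean of the same line. Calling this fraction L for the LC3 cells and N for the others, she calculates 1 − L/N. Positive values indicate signal loss, and negative values indicate that more remains than in the control. She should choose her twelve from the corrected GFP and mCherry losses, keeping compounds that lower both even when their ratio hardly moves.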